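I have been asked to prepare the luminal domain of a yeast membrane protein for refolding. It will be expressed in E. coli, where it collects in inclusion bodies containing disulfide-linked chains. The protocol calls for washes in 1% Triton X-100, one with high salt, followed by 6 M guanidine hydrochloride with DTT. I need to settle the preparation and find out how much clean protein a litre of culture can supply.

Seeing Triton next to disulfide-linked aggregates makes me stop and think about where the pellet is going. With misfolded, anchored proteins in Saccharomyces membranes, these washes produce larger aggregates that will not dissolve in reducing urea, thiourea and CHAPS. If that were my job, I would extract unwashed membranes directly.

My material, though, is bacterial inclusion bodies headed for guanidine with reductant. That solvent takes apart even compact aggregates, with guanidine unfolding the chains and DTT cutting their cross-links. The washes are useful here because they remove membrane contaminants that I would otherwise carry into refolding.

So I will break the cells, collect the inclusion bodies and resuspend them thoroughly at each Triton wash, including the salty one. A rinse in plain buffer will clear residual detergent. Then I will dissolve the pellet in guanidine and DTT, spin out debris, and measure the protein with an assay compatible with that solvent. I am keeping the protocol as written.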